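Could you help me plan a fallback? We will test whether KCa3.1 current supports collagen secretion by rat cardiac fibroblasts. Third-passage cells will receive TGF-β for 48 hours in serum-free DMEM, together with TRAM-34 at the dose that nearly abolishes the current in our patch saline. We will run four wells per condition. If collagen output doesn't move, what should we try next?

Look first at the assumption connecting your two experiments, which is that an inhibitor stays equally effective when its surroundings change. Activity established in a simple solution can fade in a complex one, with binding and decomposition among the possible reasons. An unimportant target and an uninhibited target then give the same answer.

Your evidence of inhibition comes from patch saline, whereas the fibroblasts will sit in DMEM for two days. Any shortfall would push you towards abandoning a channel that may matter, and extra wells wouldn't expose it. I can't say that TRAM-34 fades in your medium. However, at least one potassium channel blocker weakens markedly within minutes in a serum-free medium, which is enough reason to check.

So take the incubated medium to the patch rig. Make a series from your usual dose to several tens of times that. Compare block in fresh saline, in medium warmed for 15 minutes, and in medium left on fibroblasts for 48 hours, and include medium without drug. An early drop would suggest a rapid effect of the medium, while a further drop would suggest degradation or depletion.

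If your usual dose still blocks strongly, the null does argue against a role for KCa3.1. If it doesn't, call the result inconclusive and repeat with doses reaching strong block at 48 hours. Any fall in collagen per cell should follow the measured block and be reproduced by a second blocker.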